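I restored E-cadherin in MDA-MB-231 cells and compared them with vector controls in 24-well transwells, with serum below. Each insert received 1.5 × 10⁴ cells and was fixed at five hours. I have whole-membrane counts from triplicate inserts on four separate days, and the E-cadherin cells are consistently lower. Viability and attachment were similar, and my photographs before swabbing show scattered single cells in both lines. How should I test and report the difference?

You can analyze this as an ordinary migration comparison. Raising adhesion can distort a transwell result when cells sit crowded together long enough to aggregate and keep one another on the upper surface. Your seeding did not create that condition. Assuming cells about 15 µm across, it covers less than a tenth of a 0.33 cm² membrane, and your photographs confirm that they stayed apart. Go ahead with the counts you have.

1. Check the records for technical failures, such as torn membranes or bubbles under an insert. Apply the same exclusion rules to both lines, and do not discard a count just because it is unusual.
2. Average the three inserts for each line on each day. They came from one cell preparation, so your sample size is four independent experiments.
3. Divide the E-cadherin mean by the vector mean for each day. This pairing allows for days when all the cells migrated more or less than usual.
4. Take the natural logarithm of the four ratios, and calculate their mean, m, and standard deviation, s.
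5. Test the log ratios against zero with a two-sided, one-sample t test. Here t = m ÷ (s/2), with three degrees of freedom.
6. Report exp(m) as relative migration. Its 95% confidence interval runs from exp(m − 3.18 × s/2) to exp(m + 3.18 × s/2).
7. Plot all four pairs of daily means, joined by day, beside representative membrane images. Give the seeding number, pore size, serum concentration and duration in the legend.

If the interval lies below one, conclude that restoring E-cadherin reduced migration toward serum in this line. If it includes one, report the estimated reduction and say that it remains uncertain.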